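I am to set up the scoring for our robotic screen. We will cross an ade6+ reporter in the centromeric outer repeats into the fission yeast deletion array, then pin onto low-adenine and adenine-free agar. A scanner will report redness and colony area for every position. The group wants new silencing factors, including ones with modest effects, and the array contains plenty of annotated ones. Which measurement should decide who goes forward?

Ranking by redness is tempting, since the scanner should resolve every shade of pink. But with colour scored by eye, intermediate colour is poorer in known silencing genes than intermediate growth without adenine. Strong defects show about equally well either way, so colour adds follow-up work without adding known genes. That advantage isn't established for automated colour scoring, so I need to test our scanner.

I'll pin four colonies per strain, with wild type, clr4Δ and sir2Δ, and make sure mild sir2Δ separates from wild type. I'll bin each measurement into four classes, from 1 for strong derepression to 4 for wild type. For every bin, I'll divide known silencing genes by total strains.

Growth classes 1 and 2 are my starting list. I'll extend it class by class until known genes stop appearing, and check that mild mutants are included. Hits then need RT-qPCR of native centromeric transcripts, since only about half of the unannotated ones are likely to hold up.

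Area without adenine will decide, unless our known genes show that scanner redness does better.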